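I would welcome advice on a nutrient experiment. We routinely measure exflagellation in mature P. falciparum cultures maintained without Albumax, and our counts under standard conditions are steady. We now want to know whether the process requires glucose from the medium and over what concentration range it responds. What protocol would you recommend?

The standard way to withdraw a nutrient is to use medium lacking it and omit serum too. Here that spoils your positive control, because serum-free exflagellation fluctuates widely even with abundant glucose. Some other serum constituent, still unknown, seems to matter. Yet the customary 10% carries enough glucose to hide the requirement altogether.

Use 0.1% human serum for both washing and activation. If serum holds 5 mM glucose, this introduces just 5 µM. Half-maximal exflagellation takes approximately 100 µM and saturation approximately 300 µM.

First, prepare buffered, glucose-free RPMI with 1 µL serum per mL, and bring half of it to 11.1 mM glucose. Wash the gametocytes three times at 37°C in whichever version they will be activated in. Keep handling brief and equal, because ATP is substantially lower after around 20 glucose-free minutes.

Next, activate with 100 µM xanthurenic acid at room temperature and count centres at 20 minutes. Express each count as a proportion of a control from that culture containing glucose and 10% serum. Males lacking glucose round up and then arrest, so rounding is no sign of success.

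Then validate the serum level, since it rests on sparse evidence from one laboratory strain. Dilute your serum stepwise from 10% to 0.1%, include zero, and test both glucose conditions in at least three independent cultures. Serum-free medium can work once and disappoint next time. Settle where the supplemented arm dependably equals the control and the other shows no exflagellation.

Finally, keep serum constant and fit a four-parameter curve to a glucose series of 0 to 0.1 g/L. Calculate background as serum fraction × serum glucose + culture glucose × rⁿ, for n washes each retaining a fraction r. It should be far below where the curve climbs. Giving glucose back at activation helps reveal washing damage.

Revalidate for other sera, strains, species or media containing Albumax. Whether so little serum sustains long-term culture or fertile gametes is not established.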